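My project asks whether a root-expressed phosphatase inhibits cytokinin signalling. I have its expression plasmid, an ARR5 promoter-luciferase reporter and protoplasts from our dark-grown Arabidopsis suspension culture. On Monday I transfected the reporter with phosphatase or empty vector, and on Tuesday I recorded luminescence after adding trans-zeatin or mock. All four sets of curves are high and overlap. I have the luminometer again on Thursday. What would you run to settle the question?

Basal light from this reporter climbs overnight and masks most cytokinin induction, so Tuesday's plate cannot rule out inhibition. On Thursday, add luciferin and start recording six hours after transfection. The reporter alone will still respond weakly, so include 1 µg ARR2 plasmid with 3 µg reporter, with and without phosphatase, to supply the B-type regulator that appears limiting. Add 1 µM trans-zeatin or mock at hour seven and record for ten hours. Calculate S as the zeatin curve's area minus the mock's. Inhibition is 1 − S(ARR2 plus phosphatase)/S(ARR2).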